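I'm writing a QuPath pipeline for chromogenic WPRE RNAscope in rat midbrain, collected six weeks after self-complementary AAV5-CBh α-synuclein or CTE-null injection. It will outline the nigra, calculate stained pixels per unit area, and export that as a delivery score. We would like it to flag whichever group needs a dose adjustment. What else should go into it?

Remove the automatic dose flag. Your null will score below α-synuclein even at a 1.5-fold dose, and because the mechanism hasn't been pinned down, a low score doesn't establish poor delivery.

Export the boundaries of the labeled territory and its overlap with the nigra across sections. Ask the bench team to match titers by droplet digital PCR and supply staining plus tissue vector DNA from a few rats sampled before cell loss. Reduced null DNA should trigger a lot and injection review. With equal DNA and fainter staining, retain the dose and omit density from the delivery score.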